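# A gentler ion beam can give fewer counts and nearly lose cholesterol in grey matter

In time-of-flight secondary ion mass spectrometry (ToF-SIMS), a beam that fragments a molecule less does not always detect it better. In low-dose, positive-mode imaging of dried mouse brain, 40 keV C60 gives more cholesterol signal at m/z 369 than 70 keV Ar/CO2 clusters at the same dose, even though C60 fragments cholesterol more. Ar/CO2 is weaker in both grey and white matter and shows very little cholesterol in cerebellar grey matter. Choosing a beam for gentleness alone can therefore make a region that contains cholesterol look almost empty.

C60 carries far more energy per unit mass, so it may eject enough extra material to outweigh the fragmentation. Alternatively, its impacts may favour the water loss that forms the m/z 369 ion.

C60 does not guarantee grey-matter signal either, and positive-mode results differ between laboratories. At 40 keV it can show grey matter and give more counts than even 70 keV water clusters, yet at 20 keV it can nearly miss grey-matter cholesterol. Whether beam energy or something else causes this difference isn't established.

Use water clusters when you need grey matter, even in positive mode. They show cholesterol clearly in both grey and white matter, and at 20 keV give roughly 100–200 times the grey-matter m/z 369 signal of pure argon clusters. They also reflect the white-to-grey concentration ratio more closely than C60 or Ar/CO2 does. Conditions that work in both polarities are 70 keV, about 20,000 molecules per CO2-doped water cluster, and about 1e12 ions/cm².

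To confirm the choice on your setup, image adjacent fresh areas of cortex on a spare section with water clusters and your usual beam, at matched dose and in your intended polarity. If water's cholesterol yield is higher by well beyond the area-to-area scatter, your usual beam under-detects grey-matter cholesterol.

The ranking changes with polarity and sample. In negative mode on dried brain, at m/z 385, water beats C60 and Ar/CO2, which are both weak in grey matter. On pure cholesterol films with tuned cluster sizes, choosing a gentler beam often works: water wins in both polarities, and Ar/CO2 beats C60 in negative mode only. Water also beats Ar/CO2 in frozen-hydrated rat brain. C60's positive-mode advantage over Ar/CO2 holds on the J105 instrument, but isn't established for other instruments, high doses, tissue depth profiling or frozen tissue.

If you have only C60 and Ar/CO2, choose C60 for m/z 369 in dried brain, and do not read blank grey matter as an absence of cholesterol. Otherwise, start with water clusters whenever you need grey matter, relative abundance or negative ions.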